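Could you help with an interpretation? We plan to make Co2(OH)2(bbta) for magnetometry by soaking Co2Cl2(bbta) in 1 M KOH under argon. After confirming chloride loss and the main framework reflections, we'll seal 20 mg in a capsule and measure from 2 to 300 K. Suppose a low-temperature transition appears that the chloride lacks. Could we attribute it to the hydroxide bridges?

Not from those measurements alone. You have chosen a very forceful treatment without trying a milder one. Useful output often peaks at moderate drive, because extra force starts processes that compete with the intended one. Fly geneticists meet this when they use heat to start DNA replication in many nuclei at once. A 37 °C pulse synchronizes them worse than 35 °C, probably because they recover unevenly from the stress.

Your excess would be hydroxide. KOH can produce significant Co(OH)2 alongside this framework, probably by removing cobalt from the linker, which argon cannot prevent. Both of your checks could pass with that impurity present. Since Co(OH)2 itself orders magnetically at low temperature, you could credit the bridges with another compound's transition.

Do the exchange with a large excess of weak base. Soak the desolvated chloride three times in fresh 1 M aqueous ammonia, for 24 hours each at room temperature, using 1 mL per mg. Wash for three days with daily changes of water. Labs differ in what they get from KOH, so check your own powder for Co(OH)2 peaks near 19°, 32.5° and 38° 2θ with Cu Kα radiation. Diffraction misses amorphous material, so obtain CHN analysis too before assigning any transition.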